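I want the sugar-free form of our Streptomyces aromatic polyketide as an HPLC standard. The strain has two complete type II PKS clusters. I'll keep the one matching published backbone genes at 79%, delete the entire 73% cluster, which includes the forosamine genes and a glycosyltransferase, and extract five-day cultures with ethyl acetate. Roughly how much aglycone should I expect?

Best answer: You are dividing one job between two systems because one looks more familiar in its standard parts. But parts conserved across different products probably record kinship more faithfully than output, so that ranking can mislead.

Here the cluster you're treating as a sugar supplier has its own backbone machinery. You may get no aglycone at all, having deleted its source.

Start from the hypothesis that the 73% cluster makes the whole compound. That can be true even when its rival wins on every core gene and has the only hit to a structural relative. Reports from other labs are mixed, so check by inactivating just its ketosynthase, in frame. Product should vanish and return on complementation. If so, leave that PKS intact in your working strain, delete only the glycosyltransferase, and see by LC-MS whether aglycone accumulates.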